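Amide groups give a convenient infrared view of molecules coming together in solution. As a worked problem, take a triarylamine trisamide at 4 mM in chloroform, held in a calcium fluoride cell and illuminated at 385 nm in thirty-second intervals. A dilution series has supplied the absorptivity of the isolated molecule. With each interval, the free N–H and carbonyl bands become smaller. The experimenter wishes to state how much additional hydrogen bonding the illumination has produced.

Converting a lost band into a bonded fraction assumes that nothing else removes it. Illumination in a chlorinated solvent breaks this assumption by oxidising some of the triarylamine. The resulting radical cations appear to form mixed-valence associates with neutral partners, changing their spectra as well. Oxidation of one molecule in twenty can thus affect several in twenty, and subtracting the radical fraction does not recover the true bonding. The analysis must instead set an upper bound.

Begin with a spectrum taken directly before exposure. Maintain an unlit reference of identical age and thermal history, because solutions of roughly 1–6 mM may be metastable.

At every interval, obtain the apparent bonded fraction from α = 1 − A/(cℓε), where A is the integrated absorbance near 3433 cm⁻¹, c the total concentration of molecules, ℓ the optical path and ε the integrated absorptivity per mole of dissociated neutral molecules.

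Sort the emerging bands by origin. Hydrogen-bonded stacks absorb at about 3290 and 1655 cm⁻¹. A very broad band at about 3200 cm⁻¹ and a narrow one at 1566 cm⁻¹ belong to oxidised and mixed-valence material. Both pairs grow at the expense of the free bands at 3433 and 1683 cm⁻¹, so movement to lower frequency does not itself demonstrate assembly.

Quantify radicals by EPR against TEMPO, working quickly because they decay. Normalise this time course and those at 1566 cm⁻¹ and 820 nm. Free N–H depletion that follows all three may be due to oxidation.

Quote the initial α as an estimate, and give both the final α and the difference as maxima, together with the radical content. These figures alone establish no increase. That conclusion requires the stack bands to grow more than in the unlit reference, with agreement from a structural probe such as small-angle scattering.

The bound matters less in gels that are already largely assembled, and unoxidised samples do not need it. Its experimental basis is narrow, and some real extra bonding is not excluded, so verify the band positions and compare N–H loss with radical content for each new compound.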